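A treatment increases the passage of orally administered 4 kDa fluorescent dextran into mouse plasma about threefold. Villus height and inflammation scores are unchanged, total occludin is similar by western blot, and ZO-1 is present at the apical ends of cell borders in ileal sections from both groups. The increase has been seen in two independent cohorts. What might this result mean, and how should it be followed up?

The likeliest explanation is increased flux through the tight junction leak pathway, which can open without changes in total occludin or obvious loss of ZO-1. Leakage in another segment, altered transit or slower renal clearance could also raise plasma dextran.

- Start by measuring dextran flux across jejunum, ileum and colon in Ussing chambers, which confirms and locates the leak. Include 70 kDa dextran, since increased passage suggests epithelial damage.
- If only 4 kDa flux rises, stain for occludin internalisation and phosphorylated myosin light chain, then test rescue by MLCK inhibition.
- If both rise, examine Swiss rolls for erosions and cleaved caspase-3.
- If neither rises, measure transit and clearance of intravenous dextran.

Without chambers, ligated intestinal loops also give regional permeability independently of transit.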